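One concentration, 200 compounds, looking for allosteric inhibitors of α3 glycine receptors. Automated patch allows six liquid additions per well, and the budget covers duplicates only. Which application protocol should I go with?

I'd preincubate with compound, then coapply it with glycine near EC50, using each well as its own control. Screen at 10 µM with matched DMSO throughout, ideally 0.3% or less.

1. Apply glycine for two to three seconds to check expression.
2. Wash with buffer and allow about a minute for recovery.
3. Repeat glycine to obtain the baseline and check stability.
4. Wash again.
5. Apply compound alone for three minutes to catch slow binders.
6. Apply compound plus glycine, and divide this peak by the baseline.

This assumes washes count as additions. If they don't, use the spare two for compound plus saturating glycine and a recovery pulse.

Put duplicates on separate plates, each with vehicle wells for rundown correction and 10 µM strychnine for full block. Run a control plate first to confirm the EC50 and that one wash clears glycine. If it doesn't, drop the first pulse and wash twice after the baseline.

Reject wells whose control peaks differ by over 20%. Call hits when both replicates exceed 30% inhibition and three vehicle standard deviations.

EC80 glycine is a good alternative if EC50 responses are erratic, though it misses some weak inhibitors. Neither proves allostery, so reserve some wells for glycine curves on your best hits. A reduced maximum or a shift that saturates with increasing compound supports it.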